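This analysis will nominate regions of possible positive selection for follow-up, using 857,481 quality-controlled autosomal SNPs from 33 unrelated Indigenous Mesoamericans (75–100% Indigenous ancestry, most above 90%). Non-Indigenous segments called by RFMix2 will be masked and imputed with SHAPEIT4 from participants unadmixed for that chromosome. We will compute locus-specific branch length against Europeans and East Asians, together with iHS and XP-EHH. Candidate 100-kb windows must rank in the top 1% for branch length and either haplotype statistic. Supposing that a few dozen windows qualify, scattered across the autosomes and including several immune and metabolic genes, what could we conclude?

Qualifying windows would combine unusual differentiation with extended haplotypes, as expected under positive selection. Filling masked segments from our own small cohort could mimic this by duplicating haplotypes, but it would need to replace a substantial share of the copies at a locus. With most participants above 90% Indigenous ancestry, roughly a tenth or less of the 66 copies will typically be filled, and these will broadly follow existing frequencies. That is unlikely to generate dozens of scattered joint outliers. We will therefore nominate the windows, including those containing immune and metabolic genes, as candidates for follow-up, with their ranks setting priority rather than proving selection.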